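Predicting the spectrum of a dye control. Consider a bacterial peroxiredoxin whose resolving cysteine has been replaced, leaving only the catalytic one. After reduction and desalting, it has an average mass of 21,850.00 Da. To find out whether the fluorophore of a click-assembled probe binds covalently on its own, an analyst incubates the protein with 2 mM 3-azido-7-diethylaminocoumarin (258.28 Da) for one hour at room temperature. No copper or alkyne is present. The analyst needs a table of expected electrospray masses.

A table containing only the parent would be incomplete. At millimolar concentration, an aryl-type azide can react directly with a reactive thiol within an hour, releasing nitrogen and forming a sulfenamide. Build the table from the reduced mass as follows.

1. Enter any surviving protein at 21,850.00 Da. It need not be the largest peak.
2. Enter the sulfenamide as an expected product. Its shift is the average azide mass minus 28.01 Da, here +230.27 Da, which gives 22,080.27 Da.
3. Enter sulfur loss at −32.06 Da, or 21,817.94 Da, and extend the deconvolution window below the parent to include it. Calibrate well enough to distinguish it from dehydroalanine, which lies at −34.08 Da, or 21,815.92 Da.
4. Do not predict a product that keeps the azide, such as the +256 Da species that would indicate attack on the coumarin itself.

Next, test the assignments with a vehicle-only sample and with protein whose thiol was blocked beforehand. Both new peaks should be missing if they depend on the azide and the free thiol.

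The origin of the sulfur-loss species is unsettled, and it may form from the adduct in the gas phase. Reacquire with gentler source conditions. If it shrinks while the adduct grows, fragmentation is likely, and the adduct peak alone understates modification. Follow a time course at the working concentration to establish how far the reaction goes.

The control itself also needs changing. The precursor has a reactive group that the finished triazole probe lacks, so labeling by it does not show that the fluorophore is reactive. Use an azide-free analogue, such as the corresponding aminocoumarin.

These assignments agree with known thiol–azide chemistry but rest on one unusually reactive cysteine and one azide. They do not predict abundance or establish similar behavior for alkyl azides, ordinary cysteines or micromolar labeling.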